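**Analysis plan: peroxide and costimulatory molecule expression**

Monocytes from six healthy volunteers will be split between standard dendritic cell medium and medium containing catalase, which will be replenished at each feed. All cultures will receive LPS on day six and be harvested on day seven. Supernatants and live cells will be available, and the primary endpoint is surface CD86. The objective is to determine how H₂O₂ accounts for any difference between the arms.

We will not assume oxidant depletion, because prolonged extracellular scavenging can raise the intracellular signal, possibly through increased production. Since evidence is limited, we will measure both medium H₂O₂ (Amplex UltraRed with peroxidase) and cellular CellROX fluorescence. Each donor's treated/untreated ratio will use medians corrected for each arm's unstained background.

The decisive comparison will cross both arms with vehicle or the antioxidant MitoQ, titrated from 20 nM to lower fluorescence while preserving viability. Reversal of catalase's CD86 effect will implicate increased intracellular oxidants, whereas mimicry or enhancement will suggest loss. Neither outcome identifies the oxidant.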